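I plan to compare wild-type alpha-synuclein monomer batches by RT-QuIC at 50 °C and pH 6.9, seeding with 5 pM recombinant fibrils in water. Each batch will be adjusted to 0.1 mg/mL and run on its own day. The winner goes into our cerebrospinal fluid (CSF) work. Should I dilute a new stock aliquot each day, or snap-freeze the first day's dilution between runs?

Unequal monomer concentration is the obvious worry, but your adjustment covers that. What remains is a supposedly constant input that gathers more handling with each use. If handling changes its potency, the change gets credited to whatever you are testing.

Water-diluted fibrils can seed markedly faster after one freeze-thaw and faster still after five, possibly through fragmentation, and doses as low as yours shift most. Your last batch could win simply by coming last.

Dilute a new single-use aliquot each day, giving every aliquot the same freezing history, and include unseeded wells for each batch. Seeds diluted in CSF show no obvious freezing effect, but CSF can itself hasten or inhibit seeding, depending on the laboratory. Before adopting the winner, therefore, test it with one dose spiked into several donors' seed-negative CSF beside water, and treat later lag-based comparisons between donors as approximate.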